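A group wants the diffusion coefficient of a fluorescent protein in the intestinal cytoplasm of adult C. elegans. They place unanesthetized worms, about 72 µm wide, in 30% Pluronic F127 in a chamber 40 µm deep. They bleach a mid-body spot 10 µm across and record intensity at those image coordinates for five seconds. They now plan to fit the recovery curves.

The 40 µm chamber compresses these adults by only 1 − 40/72, or 0.44. That cuts their travel from about 120 µm per five seconds in gel alone to about 24 µm, which still exceeds the spot's width.

Intensity returns both by diffusion and by unbleached tissue moving into view. At roughly 5 µm per second, movement can replace the spot in two seconds. Since the fitted coefficient scales as radius squared divided by recovery half-time, even a bound protein could appear mobile.

Displacement must therefore be small relative to the spot. Getting 1–2 µm requires enough friction against glass, at a compression of 0.5–0.6. Solving for the gap gives about 29–36 µm, so mix 30 µm polystyrene beads into cold gel, press the coverslip onto a single bead layer, and let it set. Repeat the bleaching within ten minutes, a duration adults tolerate well.

Not every lab obtains such stillness, so track landmarks in several worms first. Register the remaining internal motion, and only then extract and fit the curves.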